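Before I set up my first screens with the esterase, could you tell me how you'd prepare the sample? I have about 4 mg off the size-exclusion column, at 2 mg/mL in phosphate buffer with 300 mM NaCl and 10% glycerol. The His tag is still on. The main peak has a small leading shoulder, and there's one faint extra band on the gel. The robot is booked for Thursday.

I'd rerun the size-exclusion column into a phosphate-free buffer, concentrate to about 10 mg/mL and screen with the tag on. Phosphate is the main thing to change, because it forms salt crystals with the magnesium, calcium and zinc in many screens. One faint band is acceptable for a first attempt.

1. On Tuesday or Wednesday, run the sample in 20 mM HEPES pH 7.5 and 150 mM NaCl, adding 0.5 mM TCEP if there are free cysteines. Try this buffer on a small aliquot overnight first, and if it clouds, go back to 300 mM salt with 5% glycerol. Leave out PMSF and AEBSF, which can modify the catalytic serine.
2. Pool the centre and trailing side of the peak, leaving out the shoulder, which is probably aggregate or a larger oligomer. Check the fractions on a gel.
3. Concentrate in short spins, mixing between them, with a cutoff no more than half the protein's mass. Stop if it turns hazy, and keep the flow-through until you've checked the A280. Expect roughly 200 to 300 µL after losses.
4. Keep it on ice, and on Thursday spin it at about 16,000 g for 10 minutes at 4 °C before measuring the final concentration.
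5. Set up JCSG+ and PACT at 20 °C, using 150 nL protein plus 150 nL reservoir. Allow about 25 µL per plate, and duplicate at 4 °C if you can.
6. Flash-freeze the remainder in 25 µL aliquots, so you can optimise hits with the same batch.

If you can't get column time, use a desalting column, ideally on your original fractions without the shoulder. That loses less protein, though it won't remove aggregate.

Look at the drops straight away and again the next day. Precipitate in roughly a third to a half is about right. If nearly all stay clear, double the concentration, and if nearly all precipitate, halve it. Save tag cleavage for round two if nothing promising appears within a few weeks.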